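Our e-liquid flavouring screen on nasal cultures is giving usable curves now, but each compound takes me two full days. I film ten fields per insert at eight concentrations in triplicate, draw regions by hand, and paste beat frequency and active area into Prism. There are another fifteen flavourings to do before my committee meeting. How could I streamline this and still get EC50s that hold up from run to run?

Automate the analysis first, since drawing regions costs time and adds variation, then cut the filming.

1. Batch-process whole fields using per-pixel Fourier analysis in SAVA, Cilialyzer or a Python script. Export median frequency of active pixels and percentage active area to one file for Prism. Validate against two finished compounds, including inhibited inserts, then lock the thresholds.

2. Subsample your existing data to see whether four or five fields give the same EC50s as ten. If so, film that many at preset positions.

3. Use one insert at each of four tenfold dilutions to find the range. Take active compounds forward at six concentrations in duplicate, and confirm inactive ones at the top dose only.

4. Where doses might kill, run resazurin and LDH on the filmed inserts, since largely dead tissue can still give plausible frequency and active area readings. Report inserts with low viability and high LDH as cytotoxic and omit them from both fits. No cutoff is validated, so start at 50% of vehicle viability and check against pilot histology.

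5. Normalise each insert to its own baseline and then to time-matched vehicle. Keep temperature, mucus washing, exposure time and PG/VG concentration constant.

6. Fit three independent runs separately, ideally with different donors, and report mean log EC50 with its confidence interval. Include a reference such as cinnamaldehyde each time to track drift.

I'd make active area in surviving inserts the primary endpoint, because stopped cilia drop out of frequency averages. Prepare dilutions fresh and keep volatile flavourings on separate plates, as vapour reaches neighbouring wells.

If time gets tight, bring the committee range-finding results for all fifteen and replicated curves for the most potent four or five.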